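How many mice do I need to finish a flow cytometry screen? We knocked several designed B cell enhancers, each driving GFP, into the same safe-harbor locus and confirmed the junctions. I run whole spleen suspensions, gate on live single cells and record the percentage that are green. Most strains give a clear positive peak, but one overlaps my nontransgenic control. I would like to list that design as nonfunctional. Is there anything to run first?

Most people would start by adding mice or collecting more events. Neither helps if that strain lacks recognizable B cells, because a spleen without them can give a negative histogram even when the enhancer works. Correct junctions, a common locus and bright sister strains cannot tell you which cells went into this particular tube.

Repeat the run with an antibody to CD19 on a fluorophore well separated from GFP. Stain an age-matched positive strain and a nontransgenic littermate from the same mix. Compare B cell numbers and CD19 brightness first, and only then examine GFP inside that gate.

If the population looks normal and stays dark, report no detectable enhancer activity in splenic B cells at that age. If CD19 is missing too, confirm that the controls stained and list the strain separately as inconclusive, keeping it in your total of designs tested. A second marker, such as B220, and an independently derived strain are useful follow-ups. Missing CD19 alone proves neither that the cells died nor that your construct is responsible.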